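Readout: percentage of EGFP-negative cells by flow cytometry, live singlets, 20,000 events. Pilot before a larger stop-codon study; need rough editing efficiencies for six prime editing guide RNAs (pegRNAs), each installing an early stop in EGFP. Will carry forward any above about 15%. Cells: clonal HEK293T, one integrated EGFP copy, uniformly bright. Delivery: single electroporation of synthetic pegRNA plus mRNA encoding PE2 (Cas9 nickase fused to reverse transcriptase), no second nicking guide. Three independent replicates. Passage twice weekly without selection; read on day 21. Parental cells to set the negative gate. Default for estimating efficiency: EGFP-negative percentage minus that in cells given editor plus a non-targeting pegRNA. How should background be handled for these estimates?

The assay counts live cells that have lost fluorescence, whatever the cause, so the proposed subtraction is adequate only if losses that the control misses are small relative to a 15% threshold.

Spontaneous silencing or loss of the transgene could accumulate over three weeks. However, the non-targeting cells come from the same clone and undergo the same electroporation, editor exposure and passaging, so they measure this directly. Subtraction slightly underestimates editing because some edited cells would have gone dark anyway. Even with a 5% background, a true 15% would read as about 14.3%, which is immaterial here.

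The more serious candidate is loss caused by targeting itself, which a non-targeting pegRNA cannot reproduce. Bound editor could impede transcription, but the mRNA, guide and protein are transient and should be long gone by day 21. Indels at the nick would persist and be counted as stops. Yet PE2 without a second guide nicks only one strand, and such nicks are mostly repaired faithfully. Indels would be expected at around a percent or less, enough to nudge a borderline guide but not to make a poor one look good. Additional controls for each spacer would refine the number beyond what this decision needs.

True edits could also go unseen. Existing EGFP is stable, but three weeks of division will dilute it far below detection. There is only one copy, so no unedited allele can mask a stop. Low-level readthrough should leave cells far dimmer than the bright starting population, and restarting translation at a downstream methionine would omit essential parts of the fluorescent barrel. Parental cells are therefore a suitable reference for the gate.

Finally, the proportion could drift in culture, but EGFP is dispensable and no selection is applied, leaving little reason for a large growth difference. With 20,000 events, counting error at 15% is about a quarter of a percentage point, and the three replicates will capture variation in delivery.

None of these effects is likely to change which guides merit further work. I recommend proceeding as planned, subtracting the matched non-targeting percentage in each replicate and reporting the result as an approximate editing efficiency. No additional background control is needed for this pilot.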